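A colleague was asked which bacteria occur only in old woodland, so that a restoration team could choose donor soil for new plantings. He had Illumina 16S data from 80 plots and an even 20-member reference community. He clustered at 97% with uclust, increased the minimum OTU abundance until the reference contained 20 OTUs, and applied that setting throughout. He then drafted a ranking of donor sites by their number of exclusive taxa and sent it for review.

Undo the cutoff that was tuned to the reference. Each reference member makes up about 5% of that mixture and withstands severe filtering. Woodland specialists may be scarce and local, so the filter could have removed the very taxa on which the ranking depends. Rebuild the table as follows.

1. Return to the reads and discard PhiX and other non-16S material before clustering and screening for chimeras.
2. Delete OTUs seen only once or twice in the entire dataset. Provisionally delete those totalling less than 0.00005 times the total read count.
3. Conceal the site labels and count OTUs per plot and in the reference at several lower and higher settings. Across 80 equally deep libraries, a taxon unique to one needs 0.4% of its reads to pass. Keep the default unless it discards credible, locally abundant taxa, in which case lower it.
4. Verify that the reference members are recovered. Align sections of each extra sequence to their known sequences. A patchwork of parents indicates a chimera, whereas a match to a soil library suggests contamination.
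5. If a several-fold excess remains, investigate contamination and move all samples to UPARSE, mothur or a denoiser. Uclust can create hundreds of false OTUs, which could pass for exclusive taxa. Extras surviving UPARSE often reflect cross-contamination.
6. Gauge leakage from foreign reads in the reference. A whole-table filter cannot remove spillover from abundant OTUs, so a few reads do not establish presence in a plot.
7. Rarefy to a common depth and repeat the ranking at each cutoff, using only plots with the same primers, platform and processing.

Recommend sites that rank well throughout. True soil richness is unknown and the default cutoff is a convention, so present the counts as relative and describe missing taxa as undetected.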